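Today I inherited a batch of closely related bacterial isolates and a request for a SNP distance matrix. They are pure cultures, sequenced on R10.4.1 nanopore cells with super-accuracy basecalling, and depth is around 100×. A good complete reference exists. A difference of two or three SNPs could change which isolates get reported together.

I'll start by mapping, but Clair3 cannot be my only source of sites. Its `--haploid_precise` mode throws away genuine SNPs miscalled as heterozygous, and I can't recount a position that was never listed. Taking all heterozygous calls would leave me worse off.

So I'll add BCFtools candidates and reread every pooled position in every isolate, accepting clear majorities on both strands and marking the rest N. Uniquely mapped repeats at normal depth can stay. Because assemblies sometimes do better, I'll validate with Illumina and check close decisions against polished assemblies.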